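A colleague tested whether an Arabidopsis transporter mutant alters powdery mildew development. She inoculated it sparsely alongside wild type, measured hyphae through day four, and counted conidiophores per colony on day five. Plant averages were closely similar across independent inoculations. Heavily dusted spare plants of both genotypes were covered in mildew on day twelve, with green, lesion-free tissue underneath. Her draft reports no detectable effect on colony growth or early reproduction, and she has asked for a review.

Her conclusion is supported, and the assay was a suitable choice. A negative result of this kind needs another look when infection makes a mutant yellow or die after several days. Because mildew feeds on living tissue, and sparse inoculum can delay that response, a day-five count may finish before resistance takes effect. Heavy inoculation with a day-seven count per unit area would then be warranted.

Here, the heavily dusted plants still had green, intact tissue on day twelve. They had ample inoculum and time to reveal delayed necrosis, and none appeared. She has no reason to redesign the experiment around it.

She should finish the usual analysis, retaining one mean per plant and treating each inoculation as a block. For both hyphal length and conidiophores per colony, she should report the genotype difference with a confidence interval, so readers can see how large an effect remains possible. With the spore density, plant age and scoring days stated in the methods, the sentence can stand as drafted.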